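Extracting intact RNA from a nematode means getting through its cuticle. Warm digestion with detergent and protease releases plenty, but much of it is broken, probably because the worm's nucleases act before they are disabled. In general, whatever stays active during sample preparation can replace the original material with its breakdown products.

Exercise.

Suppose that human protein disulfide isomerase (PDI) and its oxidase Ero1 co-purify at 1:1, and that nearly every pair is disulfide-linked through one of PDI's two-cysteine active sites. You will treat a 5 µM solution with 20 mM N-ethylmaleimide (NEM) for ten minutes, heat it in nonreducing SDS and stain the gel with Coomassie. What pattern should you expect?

Solution. Like the worm, this sample contains both a fragile species and something that cuts it. The link stands for the RNA, the site's second, resolving cysteine for the nuclease, and unfolding for lysis. If that cysteine survives blocking, monomers will grow at the complex's expense. Analogy cannot tell us whether it does, but in this complex it apparently is buried beyond NEM's reach. Expect mostly monomers, with perhaps a sixth still linked, falsely suggesting noncovalent binding.

The gel therefore supplies only a lower bound, and its failure to rise with more NEM or time proves nothing about completeness. Set it against the 1:1 stoichiometry, and process a complex containing PDI with resolving Cys400 mutated to alanine alongside. Expect that one to run mostly linked, at the same position. Quote both values, since the mutation can also preserve bonds that are normally transient.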